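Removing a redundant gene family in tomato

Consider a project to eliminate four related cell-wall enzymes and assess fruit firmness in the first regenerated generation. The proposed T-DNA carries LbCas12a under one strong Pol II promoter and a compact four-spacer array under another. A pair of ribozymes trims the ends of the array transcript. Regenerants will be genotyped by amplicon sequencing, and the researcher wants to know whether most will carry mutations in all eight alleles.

The ribozymes flank only the whole array. In stable rice, that arrangement can leave most plants incompletely edited, despite strong expression and Cas12a's own processing ability. Build each guide as a hammerhead-crRNA-HDV unit, and join the units under their own strong Pol II promoter. Neither individual ribozymes nor a dedicated promoter suffices alone. Because this guidance comes from rice cultured at 32 °C and laboratories disagree, verify it in tomato. Compare both layouts with identical spacers in at least 30 lines each, counting plants biallelic at every site.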